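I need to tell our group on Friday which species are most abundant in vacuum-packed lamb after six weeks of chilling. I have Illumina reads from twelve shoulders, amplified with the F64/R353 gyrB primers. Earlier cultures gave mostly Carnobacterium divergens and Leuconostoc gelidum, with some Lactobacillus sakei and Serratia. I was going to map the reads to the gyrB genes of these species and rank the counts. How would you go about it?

Map to parE as well as gyrB, using several genomes per species. Your primers amplify both, and parE is usually the larger product from Carnobacterium and Leuconostoc. Ignoring it would discard well over half their reads while largely sparing L. sakei and fully sparing Serratia, which could reverse your ranking. For each shoulder, rank species by (gyrB + parE reads) / (all reads of both genes). Do not halve the sums, as they do not tend to overshoot. Present close ranks as unresolved until qPCR or a mock community supports them.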